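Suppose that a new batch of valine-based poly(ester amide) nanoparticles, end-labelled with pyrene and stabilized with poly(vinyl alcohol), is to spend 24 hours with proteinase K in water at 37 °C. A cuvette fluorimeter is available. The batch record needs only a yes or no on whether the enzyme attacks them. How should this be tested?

The obvious test is one final reading of a probe that senses its surroundings. Such signals can turn back during a reaction, so that different stages look alike. In these particles, pyrene's I_III/I_I starts near a water-like 0.61, rises to 0.67–0.69 before degradation is complete, and can retreat to about 0.65. Comparing rates therefore requires the time to the peak.

This record, however, asks for no rate or stage. The retreat may well happen, but it is partial, and either value lies above the intact one.

An ordinary endpoint test will do. Incubate replicate samples with and without enzyme, excite at 339 nm, and calculate I(387)/I(376) at the start and finish, at one temperature. Record a yes if the enzyme produces a rise, typically 0.03–0.08, that the controls lack.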